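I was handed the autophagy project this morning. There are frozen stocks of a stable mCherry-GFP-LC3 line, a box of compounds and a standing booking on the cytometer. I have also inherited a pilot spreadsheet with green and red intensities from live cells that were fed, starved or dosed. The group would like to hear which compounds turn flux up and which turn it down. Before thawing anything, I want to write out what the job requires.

These numbers come from two successive events. LC3 carries the reporter into an acidic autolysosome, where green goes dark, and proteases later destroy the red. That makes red a risky denominator. If it sinks almost as much as green within six hours, dividing will throw away most of my effect. An inhibitor that lifts both colours could vanish too.

Above all, then, I need two scores and a way to correct them. I'll make a companion line with mCherry-GFP but no LC3, and dose it identically, since even a few percent of unrelated dimming would distort a modest response.

Next comes a starvation time course, centred on six hours, to find an early point where both losses clear replicate noise. Other groups' findings are mixed, so this also tests whether our red falls at all. If it holds steady under all our treatments, per-cell ratios remain reasonable. They suppress expression noise, and separate scores haven't been shown to outperform them. Either way I can't fix the cells, as that collapses the pH gradient.

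I'll use medians everywhere. For each colour in each line, F is the treated well divided by that plate's vehicle. R is the LC3 line's F divided by the companion's F. Formation is then 1 − R(GFP), and degradation is 1 − R(mCherry). Above zero means activation, and below means inhibition.

Those become my two plot axes, with boundaries taken from vehicle scatter over at least three independent experiments. Green loss nominates an inducer. If red follows, I have support for complete flux, and otherwise I'll suspect that degradation isn't keeping up. Candidates get a dose series, because the best dose for formation might do nothing for degradation.

What would convince me? Bafilomycin A1 should mostly abolish both losses, whereas a short proteasome block shouldn't. I'll look for doses that leave GFP-Rab7 turnover and LysoTracker staining unaltered in separate cells, then blot LC3 with and without bafilomycin. Finally, I'll test fed and starved cells against their respective controls, in case a drug switches direction.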